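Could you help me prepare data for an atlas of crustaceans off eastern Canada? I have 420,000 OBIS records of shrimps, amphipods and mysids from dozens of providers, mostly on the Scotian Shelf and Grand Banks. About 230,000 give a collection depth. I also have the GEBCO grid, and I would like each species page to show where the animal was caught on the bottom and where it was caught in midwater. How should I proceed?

Flag records that lie deeper than their grid cell, and keep them. Deletion could cost about half of your 230,000, mainly on the shelf. Bottom catches sit right at the cutoff, so small errors could plausibly push valid ones past it.

Starting with a random sample, calculate d = collection depth − seafloor depth, both positive downward. Choose a tolerance t from the reported depth accuracy. Label records planktonic if d < −t, benthic if |d| ≤ t, and flagged if d > t. Withhold the flagged ones from the habitat split, and count those lacking a cell separately.

As a separately reported check, exclude records claiming more than 500 m on the shallow side of the 500 m contour. This will probably remove well under 1%.

Before drawing the pages, see where known bottom-living amphipods ended up, since perhaps only one classified record in twenty will be benthic. Experience varies between labs, so measure your own loss, map it, and repeat with other values of t. Records without depth can still appear on the general range maps.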